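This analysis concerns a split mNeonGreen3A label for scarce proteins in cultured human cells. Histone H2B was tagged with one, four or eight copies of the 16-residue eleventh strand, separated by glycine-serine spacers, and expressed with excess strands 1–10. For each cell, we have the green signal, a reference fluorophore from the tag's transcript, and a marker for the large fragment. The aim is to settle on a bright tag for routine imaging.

Green signal arises only from strands that are free to bind the large fragment. Native repeats probably stick together, so expect four to give only about a third more signal than one. We will therefore redesign the repeat before choosing a length. Every copy will lose its final aspartate and two methionines, keeping residues 1–13 and the spacers. Variants will add one or two terminal aspartates, with or without tyrosine at position 12. Because single tags can hide the defect, we will rank these as arrays, beside the native array, by median green-to-reference ratio in marker-positive cells.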